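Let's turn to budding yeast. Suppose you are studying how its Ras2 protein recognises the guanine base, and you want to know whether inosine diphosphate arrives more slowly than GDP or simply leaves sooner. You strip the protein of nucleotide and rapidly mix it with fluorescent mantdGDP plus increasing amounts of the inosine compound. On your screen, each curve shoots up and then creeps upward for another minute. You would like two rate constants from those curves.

What catches a kineticist's ear is the word "stripped". Nucleotide-free KRas can act as if about a quarter of its molecules are temporarily unable to bind. They convert slowly, so fluorescence creeps up with no competitor present. Does your yeast protein do that? We don't know, and an endpoint titration won't tell you, because those molecules bind eventually. But if it does, and you assign all the creep to departing inosine nucleotide, you will overestimate how much of it bound first, and hence its on-rate.

So leave the competitor out. Mix the same batch with probe, 1 µM each, and watch for as long as your longest run. Fit one-step binding numerically, which accounts for the natural tail at equal concentrations. Is there a further rise?

If there isn't, two binding reactions will do. If there is, add a reversible step between non-binding and competent protein, equilibrated before mixing. Now fit every curve together, including the control, with one set of constants. The control constrains the conversion, and the concentration series gives you the two rates you came for.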